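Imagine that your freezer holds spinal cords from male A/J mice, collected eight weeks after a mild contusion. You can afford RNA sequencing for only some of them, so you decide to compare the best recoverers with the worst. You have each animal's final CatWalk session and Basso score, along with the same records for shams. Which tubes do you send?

Your gene list will be only as meaningful as the score you sort by. Many of you would pick regularity index. But an A/J mouse that has never been injured scores somewhere around fifty percent, and its print positions look wrong too. Sort on those, and you may pay to sequence ordinary variation in an odd walk.

In this strain, ask which paws hold the animal up. Take the time spent on just the two forepaws or just the two hindpaws, divide by the total time analyzed, and multiply by a hundred. That is girdle support, your leading candidate. Four-paw support is your second. Average three or more uninterrupted crossings for every mouse.

Now, the evidence here is modest, and detecting a group difference doesn't guarantee a good ranking of individuals. So verify that your injured group differs from your A/J shams, in either direction, after accounting for speed. Then rank mice by how far they have shifted in that direction, and check that the Basso scores broadly agree before you thaw anything.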